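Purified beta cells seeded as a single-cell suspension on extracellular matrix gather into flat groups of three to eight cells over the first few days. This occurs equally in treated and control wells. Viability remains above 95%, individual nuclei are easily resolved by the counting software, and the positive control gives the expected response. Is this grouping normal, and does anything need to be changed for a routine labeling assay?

Yes, this is normal, and nothing needs changing. Dispersed beta cells move on matrix and re-form contacts with their neighbors, so small, flat groups are expected within a few days. That contact generally helps their survival and function. With equal grouping across wells, high viability and a working positive control, you can run the assay as it stands.

Keep the seeding density, coating and timing consistent, and report labeled nuclei as a fraction of all beta cell nuclei, including those in groups. Add solutions gently down the well wall during staining, since a group can lift off as a unit. You would only need to lower the density or recheck the coating if a later prep formed rounded clumps with overlapping nuclei.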